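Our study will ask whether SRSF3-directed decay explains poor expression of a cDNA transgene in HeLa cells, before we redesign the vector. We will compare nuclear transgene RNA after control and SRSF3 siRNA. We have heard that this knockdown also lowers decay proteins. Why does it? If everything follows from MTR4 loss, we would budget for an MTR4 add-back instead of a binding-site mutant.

**Rationale.** Why SRSF3 knockdown lowers the exosome adaptor NEXT (RBM7, ZCCHC8 and MTR4) is unresolved. Depleting MTR4 lowers its two partners, but restoring it in SRSF3-depleted cells leaves them low. We will therefore skip the add-back.

**Analysis.** We will blot all three alongside SRSF3. If they fall, any transgene increase will be reported as potentially direct or indirect.

**Decision.** We will fund the binding-site mutant as a first, unvalidated attempt to separate the routes, following nuclear and cytoplasmic decay in undepleted cells. Redesign will proceed if that supports direct targeting.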